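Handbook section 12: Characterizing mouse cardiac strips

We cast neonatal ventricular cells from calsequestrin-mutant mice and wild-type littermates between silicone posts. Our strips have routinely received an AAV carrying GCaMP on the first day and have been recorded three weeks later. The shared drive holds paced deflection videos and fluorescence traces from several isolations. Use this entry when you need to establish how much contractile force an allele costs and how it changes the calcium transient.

Take the force result from strips that have never expressed GCaMP. Sustained Ca²⁺ binding can relieve damage in diseased cells while weakening healthy ones, so giving every strip the sensor may shrink the difference you want to measure.

1. Divide each genotype's cells into untransduced, empty-vector and sensor arms, starting with eight strips per arm. Match viral doses and repeat across independent isolations. This makes the sensor a separate treatment in both genotypes.
2. Record post deflection at the same age, pacing rate and bath Ca²⁺, since each affects force. Calculate R = mean mutant force / mean wild-type force per arm. The allele's cost is 1 − R in untransduced strips.
3. Compare empty-vector with untransduced strips to reveal effects of the virus. Then isolate the sensor with I = R(sensor) / R(empty vector). Values above one indicate masking. Fit log force with batch included, and exponentiate the confidence limits of the genotype-by-vector interaction. Pool arms only if that interval rules out meaningful distortion.
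4. Plot absolute forces, because a ratio cannot distinguish stronger mutants from weaker controls.
5. Image Ca²⁺ in the sensor arm, remembering that it may be partly rescued. Cross-check sensor-free cells briefly loaded with Fura-2, which buffers too but avoids weeks of exposure. Include time to 80% decay, because amplitude and decay constant can miss a slow tail.
6. If mutants improve, test whether an unrelated buffer such as parvalbumin does likewise. Verify its localization, since nuclear protein may do little for force. Measure phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts to look for stress relief.

Label existing deficits as conditional on GCaMP and possibly much too small. The evidence comes from a narrow human phospholamban background, so mouse alleles may show no bias or the reverse. Drop the extra arms once you have excluded a meaningful interaction.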